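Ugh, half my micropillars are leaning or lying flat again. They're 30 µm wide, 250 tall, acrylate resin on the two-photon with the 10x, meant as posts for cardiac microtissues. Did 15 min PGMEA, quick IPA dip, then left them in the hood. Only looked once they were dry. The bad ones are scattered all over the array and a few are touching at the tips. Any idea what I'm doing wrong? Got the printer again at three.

Most likely they're being pulled over as the IPA dries. At about 8:1, your pillars are vulnerable to surface tension, and touching tips are the classic sign. Uneven evaporation would explain the scatter.

At three, print the same array and keep it wet. Do your 15 minutes in PGMEA, then two IPA baths of a few minutes each, moving it quickly with liquid still covering the posts. Look at it under the microscope in IPA. If they're upright there, drying is your culprit. While they're still submerged in clean IPA, give them 10 to 20 minutes of 365 or 405 nm light to stiffen them, with the dish covered against evaporation.

Since they're for tissues, you may never need to dry them. Exchange into 70% ethanol, then sterile water or PBS, soak for a few days with changes to leach out residues, and move into medium without uncovering the tips. If you need them dry, critical point drying is the most reliable route. Failing that, a final bath in a low surface tension solvent such as HFE-7100 often helps.

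If they're already down in the IPA, look at how they've failed. Straight pillars that have toppled whole point to poor adhesion, so start the print several microns into the substrate and add a foot about 60 µm wide and 10 µm thick. Use methacrylate silanised glass if you have it, as that also helps them last in culture. Curved pillars with attached bases point to undercuring, so try 10 to 20% more power, staying below bubbling, or halve the slice spacing.

To get the most from today's slot, put feet on all of them, raise the power on half, and print two substrates if there's time, so you can dry one for comparison. I'd leave widening the posts until last, because bending stiffness goes with the fourth power of diameter, and 40 µm posts would be about three times as stiff for your tissues.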